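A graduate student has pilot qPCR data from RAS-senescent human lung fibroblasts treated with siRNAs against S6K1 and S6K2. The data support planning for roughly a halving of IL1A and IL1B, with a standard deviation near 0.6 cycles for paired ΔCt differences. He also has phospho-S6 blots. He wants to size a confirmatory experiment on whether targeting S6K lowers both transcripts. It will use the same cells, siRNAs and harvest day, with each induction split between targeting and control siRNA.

**Question 1. When would knockdown data give a misleading effect size?**

They would mislead if used to plan a test of an inhibitor such as LY2584702. In the one human fibroblast model with evidence, that compound suppresses phospho-S6 but only slightly reduces IL1A and IL1B. Silencing either kinase reduces cytokines with little change in phospho-S6, so the marker cannot establish that drug and knockdown are equivalent.

**Question 2. Can this student use his pilot estimate?**

Yes, he can. He is repeating the same knockdown in the same cells and measuring the same transcripts. Nothing is being carried over to a drug or inferred from phosphorylation, so an ordinary power calculation applies.

**Question 3. How many inductions should he prepare?**

A halving corresponds to δ = −log2(0.5) = 1 cycle. For 80% power at two-sided α = 0.025 per transcript, he needs about 9.5(s/δ)² + 3 pairs. With the standard deviation s = 0.6, that rounds up to seven independent inductions. He should verify depletion of both proteins and analyze the paired differences as usual.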